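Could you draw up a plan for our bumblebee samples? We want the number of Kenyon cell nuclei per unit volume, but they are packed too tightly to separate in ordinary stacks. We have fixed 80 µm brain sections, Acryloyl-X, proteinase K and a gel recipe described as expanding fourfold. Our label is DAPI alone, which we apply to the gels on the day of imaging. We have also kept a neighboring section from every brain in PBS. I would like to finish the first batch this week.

A quick calculation using the advertised fourfold expansion could badly misstate your density. If a gel actually expands 3.3-fold, you would assign the nuclei to too small an original volume and overestimate their density by nearly 80%. Each specimen needs its own factor.

The labeling can stay as planned. When sections are immunostained before embedding, gelation and digestion remove fluorescence, and swelling dilutes the remainder. Those samples can benefit substantially from another round of antibodies after the protease. Your only label is a DNA dye added on imaging day, so no earlier stain is being lost and there is no antibody incubation to repeat. Follow the ordinary schedule.

1. Anchor the sections overnight in 0.1 mg/ml Acryloyl-X.
2. Wash, soak them in cold gelling solution, and polymerize for 2–2.5 hours at 37 °C.
3. Digest overnight at room temperature in 8 U/ml proteinase K.
4. Wash with PBS and stain with DAPI. Stain the reserved sections as well.
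5. Expand the gels through six 15-minute changes of water. If the DAPI washes out, add a little to the last change.
6. Collect stacks from matching regions, checking that nuclei remain distinct at every depth you intend to count.
7. Measure ten nuclei of the same Kenyon cell type in each gel and ten in its reserved section. The factor E is the mean expanded diameter divided by the mean unexpanded diameter.
8. Count nuclei in boxes of known volume, including those that touch three adjoining faces and excluding those that touch the other three. Density in the fixed tissue equals the count multiplied by E³ and divided by the expanded box volume.

To check distortion, stain a spare section early and image the same nucleus before and after expansion. Align the images with a similarity transform, then map the remaining deformation with a B-spline transform. The first batch should fit within your week.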